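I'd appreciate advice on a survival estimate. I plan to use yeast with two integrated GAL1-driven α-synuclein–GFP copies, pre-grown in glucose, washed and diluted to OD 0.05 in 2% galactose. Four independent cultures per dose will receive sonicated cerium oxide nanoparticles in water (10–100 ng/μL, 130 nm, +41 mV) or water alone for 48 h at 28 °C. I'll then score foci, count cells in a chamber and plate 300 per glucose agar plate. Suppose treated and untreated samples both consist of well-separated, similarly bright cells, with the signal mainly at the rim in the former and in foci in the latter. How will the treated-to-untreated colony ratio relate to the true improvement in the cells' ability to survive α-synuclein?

A colony records a plated unit that can resume division once glucose shuts off GAL1. Positively charged particles could stick yeast together, making several cells register as one colony, but both samples contain well-separated cells. Individual 130 nm particles are also far too small to be counted as yeast, so 300 counted cells means the same thing in each group.

The particles could instead mimic protection by weakening galactose induction. Rim localisation alone would not exclude this, because α-synuclein at low levels also stays at the plasma membrane. However, a reduction large enough to relieve toxicity, roughly towards the single-copy level, should make cells visibly dimmer or leave a dark subpopulation. Since GFP is fused to the protein itself, similar brightness argues against that explanation.

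Recovery on glucose allows arrested but living cells to form colonies. This is appropriate for a survival measurement, although any benefit to growth alone is largely removed by plating equal numbers. If the particles changed localisation without improving viability, the groups would give similar colony counts.

The colony ratio should therefore be a fair estimate of the fold improvement in the fraction of cells viable at 48 hours, with no evident large bias in either direction. Given the shift from foci to rim, it will probably exceed one. For illustration, 180 treated colonies against 90 untreated would mean 60% versus 30% viability, a twofold improvement.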